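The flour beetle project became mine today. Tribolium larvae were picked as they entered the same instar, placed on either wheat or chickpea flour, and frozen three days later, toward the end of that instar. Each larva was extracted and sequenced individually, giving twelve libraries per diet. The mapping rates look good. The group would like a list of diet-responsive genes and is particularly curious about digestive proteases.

What catches my eye is the harvest near the end of an instar. Some larvae may have entered premolt while others had not. If chickpea slows development, a plain diet contrast will make premolt genes look repressed, however many larvae we sequence.

I need each larva's phase first. In Daphnia, the chitin synthase gene kkv and the neverland gene nvd1 rise before molting. I cannot assume their beetle counterparts do likewise, so I will check them against a time course through this instar and substitute better markers if necessary.

Then I will color a PCA of about 500 highly variable genes by marker level, define sub-stages, and tabulate them against diet. I will compare only within sub-stages where both diets are replicated, recording exclusions. The first principal component of the markers' variance-stabilized counts becomes my phase score for a likelihood-ratio test of `~ phase + diet` against `~ phase`.

If the diets' scores do not overlap, I cannot separate food from timing. The proteases stay in, since they may follow both, but I will inspect their fold changes before and after adjustment.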